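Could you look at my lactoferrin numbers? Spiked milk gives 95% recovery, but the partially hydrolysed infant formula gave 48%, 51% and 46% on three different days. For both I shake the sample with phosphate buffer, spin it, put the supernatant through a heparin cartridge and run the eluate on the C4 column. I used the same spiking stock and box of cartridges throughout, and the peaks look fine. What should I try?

Try extracting twice with warm 0.2 M phosphate at pH 8, pooling the supernatants, as one pass may leave lactoferrin in the pellet or fat. If recovery stays below 90%, use phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted to pH 6.0. Together these help free the protein and favour capture. Results with hydrolysed formula vary between labs for unknown reasons, so check both with spikes.

Peptides may also compete for the heparin. Try loading a quarter as much, diluted in loading buffer, at about 1 mL/min. Match pH and conductivity to milk extracted the same way, since excess salt weakens binding.

Spike separate portions before extraction, after spinning and after elution, alongside an unspiked blank. If only the earliest is low, the loss is in extraction. A low eluate spike points to the chromatography or integration. Lactoferrin in a second cartridge under the first, eluted separately, confirms breakthrough.

If recovery stays low but consistent, use standard additions through the whole procedure.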